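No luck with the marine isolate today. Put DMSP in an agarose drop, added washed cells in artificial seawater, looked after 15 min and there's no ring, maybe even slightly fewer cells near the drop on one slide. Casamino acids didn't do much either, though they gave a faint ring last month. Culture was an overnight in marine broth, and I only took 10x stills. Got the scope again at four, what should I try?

My best bet is that the cells weren't swimming well, since the casamino acids failed too. Overnight cultures in rich broth often lose motility, and washing can shear flagella. Today's result says little about DMSP, and I wouldn't read repulsion into one slide. Loading may leave a thin cell-free layer around the drop that poor swimmers are slow to enter, in which case plain agarose should show the same dip.

If you have a few hours, dilute the overnight about 1:50 into half-strength marine broth now and grow it at the usual temperature. Start a 1:10 as well in case growth is slow. Wash once at about 1,500 to 2,000 g for five minutes, resuspend without vortexing in seawater at growth temperature, and rest the cells for 30 minutes. Aim for an OD600 around 0.05 to 0.1.

At four, first compare washed and unwashed cells live at 20x or 40x in phase or darkfield, focusing away from the glass. If only the unwashed cells swim, the wash or seawater is responsible, so check its salinity and that the pH is near 8. Diluting directly into seawater is a workable shortcut, though leftover broth can weaken the response. If neither sample swims, the culture is the problem.

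With good swimmers, run plain agarose, 0.1% casamino acids, and DMSP at 10 µM, 100 µM and 1 mM, in separate chambers and ideally in duplicate. Make everything in the same seawater and check the pH, as DMSP hydrochloride is acidic. Record ten-second videos at the edge and far away at about 2, 5, 10 and 20 minutes. Fast marine swimmers can form a band that has dispersed by 15 minutes, and video separates swimmers from stuck cells.

If casamino acids work but DMSP doesn't, grow the next culture with a few hundred micromolar DMSP, since the response can be inducible. If motility stays poor, inoculate 0.25% agar made with dilute marine broth at full salinity tonight, and start your next culture from the spreading edge.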